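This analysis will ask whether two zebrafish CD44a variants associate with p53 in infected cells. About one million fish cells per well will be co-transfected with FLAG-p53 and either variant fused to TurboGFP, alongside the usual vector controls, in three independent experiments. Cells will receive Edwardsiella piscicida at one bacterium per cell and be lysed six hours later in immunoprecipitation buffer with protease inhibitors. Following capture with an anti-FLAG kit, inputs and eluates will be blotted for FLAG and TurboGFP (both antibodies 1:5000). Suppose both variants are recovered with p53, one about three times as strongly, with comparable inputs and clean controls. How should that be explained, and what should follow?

If either fusion stuck to the resin or FLAG tag, it would also be recovered with empty FLAG vector. Clean controls exclude that explanation, as well as binding through TurboGFP alone. Comparable inputs mean that expression does not explain the threefold difference. We will quantify unsaturated bands relative to captured FLAG-p53 across the three experiments, then delete or swap the region that differs between the variants to locate its source. Co-immunoprecipitation measures recovery in a shared complex, which need not involve direct contact. The result will be read as showing that both variants associate with p53 in infected cells, with one forming or maintaining that complex more efficiently.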